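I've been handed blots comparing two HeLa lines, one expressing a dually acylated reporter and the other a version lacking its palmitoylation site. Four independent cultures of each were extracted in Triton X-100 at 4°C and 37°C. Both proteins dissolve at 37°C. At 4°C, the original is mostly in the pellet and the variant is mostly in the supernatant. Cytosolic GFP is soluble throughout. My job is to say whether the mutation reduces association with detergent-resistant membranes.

Could these two temperatures be hiding anything I need? That happens when both proteins pellet almost completely in the cold and both dissolve in the warm. A weak association then looks just like a strong one, and it takes an extraction somewhere between, perhaps near 20°C, to separate them.

Here, though, the variant already comes out at 4°C. The cold samples have not hit a shared ceiling, so the existing experiment can answer the question. Another temperature would cost cultures without changing that answer. The controls are sound too: warm release argues against aggregation, and soluble GFP argues against unbroken cells.

I'll do the ordinary analysis. I'll subtract background from each band, divide pellet by supernatant for every 4°C sample, and run Welch's t-test with four ratios per line.

I'll also look at the cells under the microscope, since a protein without its palmitate may never reach the plasma membrane. My write-up will refer to detergent resistance, which is only indirect evidence about rafts in living cells.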